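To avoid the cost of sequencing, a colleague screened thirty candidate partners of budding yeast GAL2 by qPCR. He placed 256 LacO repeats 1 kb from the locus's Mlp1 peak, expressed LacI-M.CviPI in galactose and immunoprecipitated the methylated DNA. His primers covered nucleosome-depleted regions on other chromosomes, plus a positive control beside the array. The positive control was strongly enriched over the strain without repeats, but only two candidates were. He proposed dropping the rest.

The detail that matters is the single kilobase between the array and the pore attachment site. An enzyme held that close probably sweeps a small volume, and it can mark several-fold to over tenfold fewer distant regions than one stationed 6–9 kb away. This loss happens in the living cell, so qPCR inherits it just as sequencing does. The positive control offers no reassurance, because neighboring DNA is labeled well from either position.

He should keep all thirty candidates and move the repeats. The new site should be about 7–9 kb from the closest Mlp1 peak, with both flanks checked. He should then induce the old, new and array-free strains weakly for about two hours and run the same primer panel on each.

Candidates enriched in both array strains are likely to be the closest partners. Those appearing only after the move deserve confirmation by targeted 3C. The suggested spacing is not a proven optimum, so this side-by-side run also checks how much position matters at his locus.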